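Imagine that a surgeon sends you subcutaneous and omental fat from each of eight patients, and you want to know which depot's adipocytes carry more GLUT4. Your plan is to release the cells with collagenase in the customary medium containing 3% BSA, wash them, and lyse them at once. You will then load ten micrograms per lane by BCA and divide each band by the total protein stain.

Change one thing before you begin: take the BSA out of every solution, including the digest. Why not just wash harder? Because albumin can outlast three extra washes, and fat cells have little protein of their own. Your assay and stain count the leftovers as sample, so GLUT4 reads low. Your antibody may also light up albumin at 60–65 kDa, just above the real band at about 54. Skipping BSA appears to spare the yield, though support for that is limited, so divide one specimen, isolate it both ways, and compare.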